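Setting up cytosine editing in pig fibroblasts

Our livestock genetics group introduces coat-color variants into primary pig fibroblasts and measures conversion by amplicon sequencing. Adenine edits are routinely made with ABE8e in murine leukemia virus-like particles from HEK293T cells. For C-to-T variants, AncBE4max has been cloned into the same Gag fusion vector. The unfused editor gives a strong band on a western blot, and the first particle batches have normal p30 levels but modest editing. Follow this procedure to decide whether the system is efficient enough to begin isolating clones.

1. Build a second fusion whose Gag segment uses human-optimized codons, with no amino acid changes. Everything below depends on this step. The editor is translated as part of the Gag protein, so native viral codons can hold back its supply. A blot of unfused editor cannot reveal this, and fast-acting ABE8e may tolerate a shortage. Do not optimize for pig, because translation happens in the human producers.

2. Carry over the export signals, protease site, localization signals, tag and editor sequence, and use the existing Gag-Pol helper. Further changes would obscure the cause of any improvement.

3. Produce both versions on the same day, so that producer cell condition is shared. Begin with 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask.

4. Quantify editor by tag or Cas9 ELISA and divide by p30. Normal p30 proves little, since the helper makes particles even without cargo. Recoding may give about twice as much editor. For dosing, use particles = 0.2 × p30 molecules / 1,800, which assumes that a fifth of p30 is particle-associated, at 1,800 copies each.

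5. Run a dose series of each version, then test several loci at equal particle doses. Pair the results by locus, because sites respond unequally. Simply adding more of the old stock may fail if underloaded particles saturate uptake.

6. Let both measurements guide the next move. When cargo and editing increase, adopt the recoded fusion. When cargo does not, check fusion expression and vary the fusion-to-helper ratio. When cargo increases alone, investigate guide loading, cargo release, uracil repair and deaminase activity.

7. Record the formulation beside every efficiency. Support for recoding is limited to one editor in human and mouse cell lines, so base the number of clones to pick on your own fibroblast measurements.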